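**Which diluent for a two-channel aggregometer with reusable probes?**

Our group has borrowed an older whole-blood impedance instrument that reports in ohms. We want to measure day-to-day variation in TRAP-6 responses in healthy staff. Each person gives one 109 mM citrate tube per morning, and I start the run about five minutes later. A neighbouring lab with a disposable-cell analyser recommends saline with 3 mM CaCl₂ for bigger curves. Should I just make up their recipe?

**Best answer**

Ask how old their blood is when they test it. Their recipe suits citrated samples that have stood for 30–120 minutes. In five-minute-old blood, the calcium diluent can lose around 30% of its rested TRAP response, while ordinary saline loses essentially nothing. That appears to be enough to put ordinary saline in front.

For your schedule, start with calcium-free 154 mM NaCl. Dilute the blood 1:1 with warm saline, incubate for three minutes at 37 °C and add TRAP-6 to 32 µM, using the total volume your cuvette requires. If you can wait half an hour, use their recipe instead. Hold the delay steady every morning, or you may count handling differences as biological variation.

The evidence is slim and comes from multiple electrode instruments, so confirm it on yours. Put one diluent in each channel and test several people's blood at five and 30 minutes, swapping channels between people. Work out the average within-person difference and its confidence interval for both times. Don't borrow your neighbours' cutoffs.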